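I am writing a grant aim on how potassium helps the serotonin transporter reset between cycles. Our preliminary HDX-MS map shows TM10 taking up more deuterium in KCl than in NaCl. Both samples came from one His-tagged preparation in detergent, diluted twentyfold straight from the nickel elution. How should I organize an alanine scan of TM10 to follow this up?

Make the scan conditional on one control. Both samples presumably retain elution imidazole, which can raise TM10 exchange in K+ while barely changing it in Na+. Subtraction would then leave an increase that looks like a potassium effect.

Dialyze into each salt, preserving detergent and lipids, and check that ligand still binds. Measure uptake in both salts, with and without imidazole restored to its former levels at matched pH. If the TM10 increase survives removal, propose the scan. If it disappears and returns on add-back, build the aim around regions whose differences persist.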